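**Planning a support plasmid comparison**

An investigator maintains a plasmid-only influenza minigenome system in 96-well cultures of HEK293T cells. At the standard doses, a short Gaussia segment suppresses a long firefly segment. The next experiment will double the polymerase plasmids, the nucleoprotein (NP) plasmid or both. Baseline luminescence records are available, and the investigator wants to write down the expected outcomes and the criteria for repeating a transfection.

Provisionally expect little change from NP alone, lower output from polymerase alone, and firefly recovery when both increase. The loss with polymerase alone may be greatest for firefly even though normalised balance improves. These expectations rest on one system, so obtain effect sizes from replicated pilots.

Run baseline and all three treatments at equal total DNA, with each reporter separately and both combined. Express each raw signal relative to its own baseline. For every condition, calculate R by dividing the firefly/Gaussia ratio of the combined wells by that of the separate wells. An R below one indicates an advantage for Gaussia.

Inspect all four signals when R increases, since declining firefly in the separate wells can be responsible. Recovery requires more raw firefly in the combined wells. Firefly near background makes R unreliable.

A minimum brightness rule could reject valid polymerase-only results. Repeat transfections when parallel baselines fail, replicates disagree or a polymerase-independent control fails. The competing Gaussia segment cannot provide that control.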